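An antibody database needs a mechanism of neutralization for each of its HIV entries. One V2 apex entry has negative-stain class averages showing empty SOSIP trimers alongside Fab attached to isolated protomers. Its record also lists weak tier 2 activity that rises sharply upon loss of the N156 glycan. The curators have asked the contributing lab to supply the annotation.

Closed trimers bury V2 surfaces that free protomers expose. A Fab needing an occluded-open, still assembled trimer would therefore produce these images without breaking anything, so "trimer disruption" is premature. Because N156 stabilizes the apex, greater potency without it suggests that removing it could reveal intact complexes.

Before annotating, make an otherwise stabilized N156Q trimer. Some N156 mutants bind PGT145 weakly and form more non-native particles, so test binding before PGT145 purification and verify trimers by EM. Then image mutant and parent with Fab. Precedent is sparse, so failure warrants trying another strain.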